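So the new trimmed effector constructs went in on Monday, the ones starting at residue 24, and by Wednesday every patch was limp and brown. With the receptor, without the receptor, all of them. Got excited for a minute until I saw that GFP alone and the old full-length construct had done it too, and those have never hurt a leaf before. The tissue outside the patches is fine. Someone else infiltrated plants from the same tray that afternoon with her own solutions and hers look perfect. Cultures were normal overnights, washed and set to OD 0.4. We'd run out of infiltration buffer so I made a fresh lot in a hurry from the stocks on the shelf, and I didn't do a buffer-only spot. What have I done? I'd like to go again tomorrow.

It's almost certainly the fresh buffer. It went into every patch, including your harmless controls, and your colleague's results clear the plants. This run tells you nothing about the trimmed constructs yet.

The likeliest mistakes, in order, are these:

- Something was too concentrated. A missed dilution or tenfold slip with the MgCl2 or MES can collapse tissue osmotically.
- You picked up the wrong bottle or the pH was far off, perhaps from unadjusted MES or too much KOH.
- Too much acetosyringone stock went in, bringing its solvent along. DMSO should end up around 0.1%.

Start fresh overnights today and remake the buffer, using your colleague's stocks or new ones. For 100 mL, use 1 mL of 1 M MgCl2 and 2 mL of 0.5 M MES (pH 5.6 with KOH), made up with sterile water to give 10 mM each. Check the final pH, and on the day add 100 µL of 150 mM acetosyringone to give 150 µM.

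If any of Monday's buffer is left, spot it on a spare leaf today beside the new lot and hers, all without bacteria. A badly wrong buffer will often show damage by morning. Checking its pH and rereading your calculations and the bottle labels may find the slip sooner, but you needn't identify it to go again. If you're short of time, just borrow her buffer.

Tomorrow, wash and resuspend to OD 0.4 as before, rest the cells for two to three hours, and use fresh plants. Repeat the full set with and without the receptor, with buffer-only and GFP spots on each plant.

If buffer alone stays healthy but GFP still kills, check your OD blank and dilution, then restreak from glycerol stocks in case of contamination. If both stay green, you can score the trimmed constructs with confidence at two to five days.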